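How can Southern blots and sequencing both approve a faulty knock-in mouse? From my reading, targeting can duplicate a long region, leaving a normal gene beside the mutant one. Both methods inspect only local structure, and in heterozygotes normal sequence is expected anyway. Two checks with the same restricted view are hardly better than one.

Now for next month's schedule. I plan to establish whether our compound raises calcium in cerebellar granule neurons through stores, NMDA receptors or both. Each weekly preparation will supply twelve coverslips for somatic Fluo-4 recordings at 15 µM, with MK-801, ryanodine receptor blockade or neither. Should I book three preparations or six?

My checks are local too, and repetition only makes a shared omission look more convincing. The soma is my short stretch of DNA, and influx elsewhere is my extra copy. Somatic rises can resist MK-801 and collapse under store blockade despite substantial NMDA receptor entry, probably into neurites. Six preparations could all wrongly say "stores only".

I'll book three for imaging at several concentrations, measuring somata, neurites and the whole cellular field separately. Since neurite imaging isn't a validated influx test, the other three go to ten-minute ⁴⁵Ca uptake, with and without 0.5 µM MK-801. I'll include vehicle and blocker-only wells, and set final replicate numbers from the scatter in uptake.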